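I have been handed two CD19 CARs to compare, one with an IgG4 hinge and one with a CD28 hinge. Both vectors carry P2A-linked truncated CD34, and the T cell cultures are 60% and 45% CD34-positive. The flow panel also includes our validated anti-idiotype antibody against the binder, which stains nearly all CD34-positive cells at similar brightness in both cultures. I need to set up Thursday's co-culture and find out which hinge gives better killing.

The anti-idiotype stain is the useful detail here, because it detects the receptor itself on intact cells. I would hesitate if CD34 were all I had. A marker can accumulate while the CAR made from the same transcript is nearly absent, even in just one of two similar constructs. Matching on CD34 would then make an expression failure look like a hinge effect. With an unstainable binder, I would run an anti-CD3ζ western blot before matching anything.

In these cultures, though, I can already see that CD34-positive cells display the CAR, and in similar amounts. A blot measures total protein and would not change my decision, so I will normalize as usual.

I will bring the 60% culture down to 45% by mixing three parts of it with one part untransduced cells from the same donor. For a 1:1 effector-to-target ratio with 45,000 targets, each well then needs 100,000 total T cells. I will include untransduced and target-only wells, run the ratio series on Thursday, and compare the killing curves directly.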